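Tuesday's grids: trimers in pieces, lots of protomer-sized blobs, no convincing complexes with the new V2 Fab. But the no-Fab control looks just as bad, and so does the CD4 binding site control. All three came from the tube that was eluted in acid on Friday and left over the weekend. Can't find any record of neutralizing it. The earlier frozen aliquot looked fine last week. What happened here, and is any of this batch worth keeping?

The weekend in acid almost certainly did it. Prolonged low pH dissociates Env trimers into the protomer-sized pieces you're seeing. Both controls failed too, so these grids tell you nothing about your V2 Fab.

Spot a little from the tube on pH paper. If it's still acidic, you have your answer. If it's neutral, it may have been neutralized late or degraded while sitting. Stain it beside the frozen aliquot, which will also expose the less likely possibility of bad stain or grids.

I'd write this tube off for EM and binding work, since neutralizing now is unlikely to restore native trimers. If it's irreplaceable, neutralize it, run SEC, and keep the trimer peak only if it looks native by stain and binds a quaternary antibody such as PGT145, assuming your strain normally does. Anything from the batch that never saw the acid should be fine.

Repeat all three conditions with the frozen aliquot, using about a sixfold molar excess of Fab for an hour and diluting to roughly 0.02 mg/mL just before staining.

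Next prep, elute with 3 M MgCl2 if your column allows, as 2G12 and PGT145 do, and buffer exchange promptly. If you need acid, preload the tubes with about a tenth volume of 1 M Tris pH 9, check the pH, then run SEC and freeze that day.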